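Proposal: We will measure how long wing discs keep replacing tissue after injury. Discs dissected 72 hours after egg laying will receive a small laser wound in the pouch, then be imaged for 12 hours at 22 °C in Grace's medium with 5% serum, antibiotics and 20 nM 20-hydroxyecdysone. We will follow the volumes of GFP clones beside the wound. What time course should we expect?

Review: The duration of repair is being measured in an organ that has spent hours away from its body. An animal removes substances from around its tissues as well as feeding them, and a medium may replace the feeding without the removal. A growth inhibitor can then linger while the tissue still looks healthy.

Here the likely inhibitor is adenosine, which can restrain fly cell proliferation and which larvae clear with secreted deaminases. The proposed medium was also developed mainly for older discs. Clones may therefore grow at first and then level off, and the authors would report a short repair window that really belongs to their medium. I cannot predict when this would happen.

I recommend adding adenosine deaminase (ADA) at 8.3 ng/ml from dissection, which is 41.5 µl of a fresh 10 µg/ml dilution per 50 ml. It reportedly improves long cultures of young discs, although the evidence is qualitative. The juvenile hormone analogue methoprene reportedly does not help. Before attributing any plateau to an intrinsic limit or missing insulin, compare wounded sibling discs given ADA or vehicle, scoring late volume growth and mitoses. If growth lasts longer with the enzyme, the apparent end of repair depended on the medium.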